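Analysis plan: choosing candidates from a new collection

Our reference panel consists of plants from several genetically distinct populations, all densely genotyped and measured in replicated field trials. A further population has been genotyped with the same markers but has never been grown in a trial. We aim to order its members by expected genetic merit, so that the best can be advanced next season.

Differences among populations carry information about alleles that may also segregate within a new population. A fixed population factor discards that information, which may explain why it usually worsens ranking there. Fixed principal components (PCs) are often harmless, but their unshrunk slopes can extrapolate badly and occasionally cost several tenths in correlation. We will therefore proceed as follows.

1. We will adjust phenotypes for block and trial effects while retaining genetic differences among populations.
2. Our primary model will be genomic BLUP, y = μ + u + e, with Var(u) = Gσ². The genomic relationship matrix G will include reference plants and candidates. The intercept will be the only fixed effect, and predicted u will determine rank.
3. We will compare this with models adding a population factor or PCs by withholding each population in full and correlating predictions with phenotypes within it. We will report the mean change and worst loss, and switch only for consistent gains. Random cross-validation will not decide this, because keeping every population in training hides the damage.
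4. We will subtract the leading PCs' contribution from G and inspect the candidates' remaining relationships with the panel. If few remain, we will flag the ranking as uncertain.
5. If marker effects appear to differ among populations, we will multiply the marker cross-product XX′ elementwise by a Matérn correlation of distances between leading PC coordinates, estimating scale and shape by restricted maximum likelihood from several starts. Adoption requires strongly improved fit, such as a clearly lower BIC, and support from step 3. This rule is provisional, and marginal improvements in fit can accompany large losses.

Evidence on these penalties is mixed, and weaker structure may reduce them, so step 3 serves as our own check. Any association tests will still correct for structure.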